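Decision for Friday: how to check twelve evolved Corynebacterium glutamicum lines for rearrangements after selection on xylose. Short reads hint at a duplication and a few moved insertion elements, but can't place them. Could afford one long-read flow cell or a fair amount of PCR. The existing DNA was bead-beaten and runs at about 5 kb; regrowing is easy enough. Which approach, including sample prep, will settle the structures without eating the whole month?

Use the flow cell, with fresh DNA from all twelve lines plus the ancestor. At about 3.3 Mb per genome, 50-fold coverage of all thirteen needs just over 2 Gb, comfortably within one MinION run. PCR alone is slow when you don't know where the junctions are, and your 5 kb DNA would span most single insertion elements but not a sizeable duplication. Allow about two weeks.

1. Regrow from the stocks used for short reads, with few generations and on xylose for the evolved lines, since duplications can collapse without selection. Harvest 5 to 10 ml in exponential phase and freeze spare pellets.
2. Digest with 20 mg/ml lysozyme in Tris-EDTA for one to two hours at 37 °C, then add RNase A, followed by proteinase K and 1% SDS for an hour at 55 °C. Trial two lines first. If they don't clear, add mutanolysin or grow with 1 to 2% glycine to weaken the wall. Alongside, try Zymolyase with detergents, which can release roughly 20 kb DNA, possibly because this yeast reagent also contains protease. Resuspend a pellet from 25 ml of saturated culture in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% each of SDS, Triton X-100 and Tween 80, 1 mg/ml RNase A and 30 units of Zymolyase 100T. Incubate for 30 minutes at 50 °C, then three hours at 37 °C. Strains may differ, so choose by yield and fragment size.
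3. Purify with a high molecular weight kit or phenol-chloroform (use the latter for Zymolyase lysates), using wide-bore tips and no vortexing. Aim for at least 1 µg by Qubit, around 20 kb or ideally above 30 kb, with A260/280 near 1.8 and A260/230 around 2.
4. Use native ligation barcoding, pool evenly and aim for a read N50 of 15 to 20 kb, though reads can fall well short of fragment size. Rapid barcoding saves time but usually gives shorter reads.
5. Assemble with Flye, and also map to the ancestor with minimap2 and call variants with Sniffles. Check read depth, because assemblers often collapse tandem copies. A duplication too long to span can usually be resolved from its junction reads and copy number.
6. Confirm the important junctions by PCR, with the ancestor as a control.

PCR alone becomes the better choice only if the short reads yield a few specific junctions, so run breseq and ISMapper before Friday. If nobody nearby runs Nanopore, get a quote for outsourced bacterial genomes, which may cost less than the flow cell and kit.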